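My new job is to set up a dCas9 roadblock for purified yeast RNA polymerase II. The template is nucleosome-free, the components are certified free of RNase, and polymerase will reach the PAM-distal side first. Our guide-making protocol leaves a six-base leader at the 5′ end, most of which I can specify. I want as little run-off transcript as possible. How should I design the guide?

Guide degradation would be the usual fear, but the RNase-free components take care of that.

I'm more interested in having spare sequence right where a moving enzyme would start to break a pairing. If left hanging, such sequence probably helps the strands part. My leader would be the first piece of guide that polymerase II reaches, so filling it arbitrarily might increase run-off and make me think dCas9 can't hold this enzyme.

Against E. coli polymerase, an unpaired 5′ tail weakens the PAM-distal block, and an extension that bridges the bubble by pairing with the displaced DNA strand strengthens it. For the yeast enzyme I can only suspect the same. I'll make the leader an inverted repeat, with at least five bases able to pair with that strand. I'll also order a synthetic guide with no leader and another with six noncomplementary bases, then chase all three identically. If I'm right, the bridging guide should give the least run-off and the noncomplementary one the most.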